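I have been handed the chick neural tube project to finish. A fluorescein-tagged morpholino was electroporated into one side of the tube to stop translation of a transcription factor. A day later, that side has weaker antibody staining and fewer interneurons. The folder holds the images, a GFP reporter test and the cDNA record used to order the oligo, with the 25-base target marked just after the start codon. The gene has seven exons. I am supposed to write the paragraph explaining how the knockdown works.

My difficulty is that this oligo was designed against cDNA, but it can also meet pre-mRNA, however it enters the cell. Staining would fall whether translation or splicing failed, and the reporter has no introns. Neither settles the mechanism.

First I will map the target onto the genome. If it crosses an exon junction, I will count the consecutive matches on each side. I cannot dismiss the halves, since about 12 paired bases can cause intron retention. That rests on very little evidence, with no known minimum length, so I need to test it here. If the target sits inside an internal exon, that exon might be skipped, and covering the start codon would be no protection.

The deciding experiment is RT-PCR under the electroporation conditions that gave the phenotype. I will dissect fluorescent tissue, since untreated cells would dilute any change, and collect matching tissue given a control oligo. Primers go in the exons flanking the junction, or on either side of the targeted exon. Retention adds the intron's length to the normal product, and skipping subtracts the exon's length. A long intron will need an intronic primer too. With partial inhibition, the normal band will persist.

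Genomic DNA and ordinary pre-mRNA could both fool me. Any larger band must survive DNase, disappear without reverse transcriptase and exceed the control level. I will sequence abnormal products and look for premature stops.

I also need to quantify correctly spliced message against a reference transcript, because nonsense-mediated decay could leave only a trace of the abnormal form.

Finally, I will repeat the interneuron counts with a non-overlapping morpholino and check splicing in close paralogues. Splicing may turn out to be normal, but until I know, my paragraph can say only that the protein is reduced.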